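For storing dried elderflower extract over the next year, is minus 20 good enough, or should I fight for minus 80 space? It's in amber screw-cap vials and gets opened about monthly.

Minus 20 is fine for a year if the extract is properly dry. Moisture from monthly opening is the bigger risk, and minus 80 wouldn't fix that.

- Split it now into a dozen or so single-use portions, plus spares.
- Keep the tightly capped vials in a sealed box with silica gel, ideally in a freezer without automatic defrost.
- Let each vial reach room temperature before opening, about 30 minutes, so water doesn't condense on the extract.
- Flush with nitrogen or argon if it's handy.

Caking or new stickiness suggests it has taken up water. I'd only ask for minus 80 space for long-term solutions or a reference sample you want to keep for several years.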